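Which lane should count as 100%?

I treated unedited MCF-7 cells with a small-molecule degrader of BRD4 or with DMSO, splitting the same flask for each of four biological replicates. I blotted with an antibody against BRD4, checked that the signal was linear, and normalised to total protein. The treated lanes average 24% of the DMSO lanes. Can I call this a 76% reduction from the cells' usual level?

Yes. Use the DMSO lanes as 100%.

An untreated control can misrepresent the usual level when making a protein controllable involves altering its gene, for instance by inserting a degron or ribozyme. The insertion may shift expression before any drug is given, so those experiments need the unmodified parent and an assay that works without the tag.

Your cells are unedited, and your antibody detects BRD4 itself. The DMSO sample already supplies the native baseline, so there is no additional line to compare or correction to apply.

For each replicate, divide the normalised treated signal by its paired DMSO signal to get the fraction remaining, r. Calculate 100 × (1 − r), then report the mean and its uncertainty, showing all four points. Your average of 0.24 gives a 76% reduction.

You can write, "BRD4 abundance fell by 76% relative to vehicle-treated cells," adding the confidence interval, degrader concentration and exposure time.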